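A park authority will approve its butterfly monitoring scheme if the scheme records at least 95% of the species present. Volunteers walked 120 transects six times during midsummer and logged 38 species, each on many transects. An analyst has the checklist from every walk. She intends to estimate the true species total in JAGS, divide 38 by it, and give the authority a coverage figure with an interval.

Question 1. Before dividing, she must check that the richness chains really move. How?

She should fit her data-augmented occupancy model with different initial inclusion indicators in each chain, plot their sum N chain by chain, and diagnose the hyperparameters separately. Coverage is 38/N for each draw, so chains stuck at 38 would automatically approve the scheme with apparent certainty.

Question 2. Why suspect trouble with such plentiful records?

With a Beta(0.001, 1) inclusion prior in JAGS, indicators switch most reluctantly when hardly any species remain unfound. Richness R-hat may top 1.5 or reach infinity. Thin surveys generally escape this but yield broad, often excessive totals. She can gauge the fraction unfound by averaging [1 − ψ(1 − (1 − p)^6)]^120 across pilot distributions of occupancy ψ and detection p.

Question 3. What should she submit if the chains stay stuck?

She cannot assume more iterations will rescue the coverage interval, so she should flag it as unreliable and describe the sticking. If the hyperparameters converged, the calculated fraction unfound offers supporting evidence, although it cannot exclude almost undetectable butterflies.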